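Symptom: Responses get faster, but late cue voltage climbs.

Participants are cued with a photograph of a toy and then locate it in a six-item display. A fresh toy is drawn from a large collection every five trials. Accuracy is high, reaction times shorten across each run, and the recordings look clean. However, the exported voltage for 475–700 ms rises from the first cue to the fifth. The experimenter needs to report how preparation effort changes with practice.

The standard reading treats this window as a late positive component (LPC), with higher voltage meaning more effort. That assumes a positive wave. Object photographs tend to produce a negative slow wave, which moves upward as it weakens.

1. Identify the wave before interpreting it. Reference to averaged mastoids, baseline to the 200 ms before the cue, and average all repetitions together. Inspect Fz, Cz and Pz individually, alongside a 475–700 ms map. Sustained frontocentral negativity indicates a slow wave, while centroparietal positivity indicates an LPC. Location matters because polarity depends on the reference.
2. For a slow wave, export signed Cz means per participant and repetition. Avoid positive peaks and rectified area.
3. Run a Greenhouse–Geisser-corrected ANOVA, keeping cues one and two separate. A positive later-minus-first difference means the component shrank.
4. Measure the N2 (200–250 ms, Cz) and N400 (350–450 ms) separately. A late effect matching the N400's map and trend may be lingering familiarity.

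Evidence linking this wave to effort is thin, so compare it with behaviour and contralateral delay activity.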